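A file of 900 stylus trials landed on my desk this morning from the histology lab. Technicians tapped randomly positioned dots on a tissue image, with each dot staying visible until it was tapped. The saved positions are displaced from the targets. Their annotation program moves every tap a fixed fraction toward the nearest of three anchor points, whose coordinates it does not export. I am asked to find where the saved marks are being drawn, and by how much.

Dots drifting toward unknown places make me ask whether I can safely choose the number of centers. When people reproduce locations from memory, I can't. Their biases may form many unequal regions near edges and vertices, and a small prototype fit can undercount them wherever I put its centers. That problem calls for passing responses along chains of people and mapping the density.

But these dots stayed on screen, so nobody was remembering anything. The pull comes from software with three point anchors. Both the count and the form of the model are given, and an ordinary three-center fit to the existing trials is right.

1. I'll express targets and saved marks in the same image coordinates and draw an arrow from each target to its mark. The places where arrows converge will provide starting guesses.
2. I'll predict each mark as x + w(a − x), where x is the target, a is its nearest anchor and w is the common fraction. That makes seven unknowns.
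3. I'll minimize the total squared distance between predictions and marks, keeping w between zero and one and updating the nearest anchor as the estimates move. Several restarts will guard against a bad local solution.
4. I'll inspect the residuals across the image. They should resemble small tapping errors, apart from occasional larger ones at boundaries, where a slightly stray tap can switch anchors. I'll refit without those borderline trials to see whether they matter.
5. I'll resample trials within each technician and refit to obtain intervals, matching anchors by position between fits.
6. I'll check prediction on held-out trials, then send the lab the three coordinate pairs and the fraction, noting that the number of anchors is a property of the program.

No further data collection is needed.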